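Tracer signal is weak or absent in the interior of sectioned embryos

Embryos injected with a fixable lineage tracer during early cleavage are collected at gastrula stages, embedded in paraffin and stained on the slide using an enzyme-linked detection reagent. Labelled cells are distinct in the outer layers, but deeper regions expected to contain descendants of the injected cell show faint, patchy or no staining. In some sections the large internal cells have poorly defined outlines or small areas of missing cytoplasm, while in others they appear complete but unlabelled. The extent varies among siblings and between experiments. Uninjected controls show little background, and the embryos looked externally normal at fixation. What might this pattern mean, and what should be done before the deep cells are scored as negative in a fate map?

The likeliest explanation is that the interior was underfixed, so tracer was never anchored and washed out during processing. Blurred outlines and missing cytoplasm support this, and intact cells can lose tracer too. Treat the deep cells as unscorable for now, since clean uninjected controls say nothing about false negatives.

The causes to consider, in order, are these:

- Fixative reaches large, yolky cells slowly. Use fresh 4% formaldehyde in at least 20 volumes, rocking for two hours at room temperature and then overnight at 4°C. Open the cavity or bisect after the first hour, and finish fixing before any alcohol.
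- Incomplete wax infiltration lets cytoplasm drop out. If block centres are soft or dull, lengthen dehydration and clearing and use three wax changes of 45 to 60 minutes. For Xenopus gastrulae, try 12 to 16 hours of xylene and then one hour of wax at 65°C on spares, as packed yolk may clear slowly. Biotin-dextran tolerates this, but other tracers need checking.
- Tracer may be present but below detection, because yolk leaves little free cytoplasm. Look between the platelets and around nuclei, and try retrieval or amplification. Reagent penetration is unlikely to be limiting on a cut section.
- The cells may really be unlabelled because of variable cleavage, a misplaced injection or poor spread before division. This should give sharp boundaries following cell outlines.

The quickest test is to split one injected batch between the current and improved fixation. Include siblings injected at the one-cell stage, in which every cell should be labelled. If their centres are blank, the problem is technical, and rescue by better fixation identifies the cause.

If the tracer is fluorescent, also inspect bisected embryos before embedding and sections before staining, alongside uninjected controls for yolk autofluorescence. That shows where signal disappears. If paraffin remains unreliable, use cryosections or stain bisected embryos before embedding.

Score a deep cell as negative only when it is intact, has a visible nucleus, is blank in adjacent sections, and equivalent cells stain in the uniformly labelled controls from that run. Existing specimens that fail this test should be excluded, as restaining cannot recover lost tracer.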